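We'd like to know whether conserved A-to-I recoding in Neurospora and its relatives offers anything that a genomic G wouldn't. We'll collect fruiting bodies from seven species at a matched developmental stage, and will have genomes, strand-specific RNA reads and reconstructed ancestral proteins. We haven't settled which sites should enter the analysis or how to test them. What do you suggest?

Editing varies through fungal development, but your matched stages cover that.

Be careful about letting the reconstructions choose your sites. Evidence that something is permissible can't distinguish explanations that both require it to be permissible. An ancestral G shows that the edited residue was once tolerated, as compensation and useful editing would each lead you to expect. Excluding such sites could cost you real adaptation without ridding the set of sites that now prefer G.

Include them all, and ask whether G has taken over as often as it should if editing adds nothing. Establish ancestral editing from two species besides the tested descendant, at least one from that ancestor's line. Multiply the number of synonymous sites edited above 10% by the recoding-to-synonymous ratio below 5%. This is the most strong recoding sites that can prefer A, provided weak sites prefer A and stronger unwanted editing is purged at least as efficiently. Assign them the background nonsynonymous A-to-G rate, assign the surplus the synonymous rate, and simulate the total. Significantly fewer real substitutions would support adaptation across the set.

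Cephalopod results are mixed between labs and can't predict yours. Trust a deficit only after checking that it persists with other species subsets and, separately, other rules for calling ancestral editing.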